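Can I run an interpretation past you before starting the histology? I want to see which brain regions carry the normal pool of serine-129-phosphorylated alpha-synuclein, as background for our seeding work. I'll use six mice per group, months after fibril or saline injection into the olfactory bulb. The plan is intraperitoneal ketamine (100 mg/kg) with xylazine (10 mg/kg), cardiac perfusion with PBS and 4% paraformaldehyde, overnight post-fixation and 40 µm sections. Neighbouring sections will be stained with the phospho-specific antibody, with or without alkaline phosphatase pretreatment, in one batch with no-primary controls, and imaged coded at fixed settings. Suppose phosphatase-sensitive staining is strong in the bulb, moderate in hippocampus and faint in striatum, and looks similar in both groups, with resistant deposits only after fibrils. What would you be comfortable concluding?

Let's start with what each comparison gives us. Phosphatase removes the accessible serine-129 phosphate, while packed aggregates protect theirs. Signal that disappears in saline mice is therefore a good candidate for the normal pool, and resistant deposits appearing only after fibrils fit that distinction.

We should consider the anaesthetic, because this phosphorylation responds to neuronal activity, and ketamine with xylazine alters activity and cools the mouse. Both groups receive it, but that alone wouldn't protect a regional map. To overturn our reading, it would have to reorder strong, moderate and faint regions in the five to ten minutes or so before fixation. Cooling over that interval is modest, and although levels may shift somewhat, creating the whole gradient is unlikely. We can simply keep the mice warm and perfuse promptly at a consistent interval.

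We might also ask whether the antibody recognises another phosphoprotein, since phosphatase and no-primary controls wouldn't expose that. With a clone validated on knockout tissue, this is a small concern, and strong bulb staining fits the known distribution of normal phosphorylated synuclein.

So we can comfortably conclude that, among these regions, the normal, phosphatase-sensitive pool is most prominent in the bulb, intermediate in hippocampus and low in striatum. Fibrils add a distinct resistant pool without obviously changing that pattern. We should describe this as relative staining in anaesthetised, perfused mice; it doesn't tell us the fraction of synuclein phosphorylated or whether that pool promotes seeding.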